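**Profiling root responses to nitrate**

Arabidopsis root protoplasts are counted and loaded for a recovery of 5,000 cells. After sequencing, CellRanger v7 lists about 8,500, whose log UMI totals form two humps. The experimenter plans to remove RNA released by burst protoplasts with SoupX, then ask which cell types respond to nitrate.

Cell calls must be settled before correction. The lower hump probably includes empty droplets, which can raise SoupX's estimate to several times its proper value and cause real transcripts to be subtracted. Reprocess with `--force-cells=6000`, about 20% over the target, going higher if that hump vanishes. Its remnant indicates that good cells were retained. Remove barcodes below this library's dip, unless their own markers reveal an RNA-poor cell type, then recluster and estimate contamination. Because this margin is not established for roots, verify that the estimate is stable at neighboring settings.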